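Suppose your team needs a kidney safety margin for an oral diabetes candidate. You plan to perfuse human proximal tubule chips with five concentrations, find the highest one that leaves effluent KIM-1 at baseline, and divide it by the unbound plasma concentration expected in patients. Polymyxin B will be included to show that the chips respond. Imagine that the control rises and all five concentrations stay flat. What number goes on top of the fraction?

Notice that the only compound shown to move the marker here is polymyxin B. We have no evidence that KIM-1 would rise if our candidate killed cells. Ochratoxin A and C14 benzalkonium chloride can both kill tubule cells in chips without a clear rise. Should our drug do likewise, we could put a lethal concentration in the numerator and overstate the margin.

So we earn that number. At each concentration, we finish by staining the chips that supplied the effluent, using ethidium homodimer-1 for dead cells and Hoechst 33342 for all nuclei. We count at least three random regions per tubule and calculate each chip's viability as 100 × (nuclei − dead cells) / nuclei. We also compare total nuclei with vehicle, because a tubule can shed its dead and look healthy.

Next we confirm exposure by LC–MS/MS of inlet medium and effluent, using a cell-free chip to estimate what the device takes. Chip injury would not prove harm to patients, but it does cap this margin. Use the highest confirmed exposure at and below which marker and counts are both negative.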